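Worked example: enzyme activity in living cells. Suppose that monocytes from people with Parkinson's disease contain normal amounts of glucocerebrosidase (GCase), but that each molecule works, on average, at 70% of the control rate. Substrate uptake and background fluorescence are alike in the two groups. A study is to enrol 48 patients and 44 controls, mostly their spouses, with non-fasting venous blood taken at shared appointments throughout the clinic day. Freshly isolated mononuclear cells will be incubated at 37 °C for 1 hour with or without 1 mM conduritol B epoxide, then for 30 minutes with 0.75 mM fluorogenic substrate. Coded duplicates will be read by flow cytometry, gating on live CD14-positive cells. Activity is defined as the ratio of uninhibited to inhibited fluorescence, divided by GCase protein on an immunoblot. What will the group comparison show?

Patients will show lower normalised GCase activity, at a little over 70% of the control value when the signal is well above background.

With equal uptake and equal amounts of enzyme, patient monocytes generate 70% as much GCase-dependent fluorescence. The inhibited tube measures background, so the ratio equals one plus the specific signal divided by background. For illustration, a control ratio of 10 would become 1 + (0.7 × 9) = 7.3 in patients, or 73% of control. Dividing by GCase protein preserves this difference because the groups have the same amount.

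Could drawing blood throughout the day distort the comparison? Activity would have to vary substantially with the hour, and the groups would have to be sampled at systematically different times. Shared appointments give them essentially the same spread of times, so any daily rhythm adds only some scatter.

With 48 patients and 44 controls, a reduction of this size should be detectable under ordinary donor variation, and it will correctly indicate less activity per molecule.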